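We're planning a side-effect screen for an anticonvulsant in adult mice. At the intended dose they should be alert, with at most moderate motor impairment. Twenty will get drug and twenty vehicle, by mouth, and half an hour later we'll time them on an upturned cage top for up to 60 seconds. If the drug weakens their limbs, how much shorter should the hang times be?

Your prediction assumes that the ability you may be reducing is the only way to earn the score. When another way takes over, the score can hold steady. Yeast that can't divide their mitochondria, for example, still keep protein aggregates from their buds, because the mitochondria fuse into nets that retain them instead.

A cage top offers many holds and lets a mouse stay put. Impaired mutants can last as long as controls there, probably by moving little, hooking their hind paws and winding their tails round the bars. The evidence comes from one line, so for a drug this is a suspicion. Still, your times might not shorten at all, and you could clear a dose that causes marked weakness.

Film the test and compare those three habits between groups. At the same interval after dosing, also give three 60-second trials on a 3 mm rod above padding, treating arrival at a post as success. Controls should swing their hind paws up and inch along. If treated mice dangle by their forelimbs and drop, report impaired strength or coordination, whatever their cage-top times.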